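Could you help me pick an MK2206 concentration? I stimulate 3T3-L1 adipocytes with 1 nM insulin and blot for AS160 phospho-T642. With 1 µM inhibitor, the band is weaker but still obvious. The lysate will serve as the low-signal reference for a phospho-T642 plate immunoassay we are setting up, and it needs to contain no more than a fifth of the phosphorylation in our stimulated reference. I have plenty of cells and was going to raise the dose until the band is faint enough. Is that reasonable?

Yes, titrate against the band.

That approach causes trouble when the band stands in for Glut4 translocation. MK2206 can stop translocation while considerable T642 phosphorylation remains, so chasing a blank lane uses too much drug. For that purpose, you would choose the dose from surface Glut4 and confirm rescue with resistant Akt2-W80A. Reports of this mismatch vary between laboratories, so check it in your cells if you ever study trafficking.

Your product, however, is a lysate defined by its T642 phosphorylation. The blot measures the very property you need, and you can proceed as planned.

1. Serum-starve matched wells for two hours.
2. Pre-incubate for 60 minutes with vehicle or 0.3, 1, 3 or 10 µM MK2206, keeping DMSO constant. Add 1 nM insulin for 30 minutes, and include unstimulated wells for comparison.
3. Wash on ice and lyse with protease and phosphatase inhibitors, using a buffer compatible with your plate assay.
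4. Blot for phospho-T642 and total AS160. Include a dilution series of stimulated lysate to show that both signals are in the linear range.
5. Subtract background, divide the phospho signal by the total signal, and express each ratio as a fraction of the ratio for insulin with vehicle.
6. Take the lowest dose that reliably gives 0.20 or less across independent preparations. Check that the cells remain attached and total AS160 is unchanged. If no dose gets there, try inhibitor-treated cells without insulin.
7. Prepare a large batch, verify it by blot, and freeze single-use aliquots. Run it beside the stimulated reference on your plate at equal protein concentration.

You do not need a translocation assay or a resistant mutant here, because you are drawing no conclusion about what the cells could still do.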